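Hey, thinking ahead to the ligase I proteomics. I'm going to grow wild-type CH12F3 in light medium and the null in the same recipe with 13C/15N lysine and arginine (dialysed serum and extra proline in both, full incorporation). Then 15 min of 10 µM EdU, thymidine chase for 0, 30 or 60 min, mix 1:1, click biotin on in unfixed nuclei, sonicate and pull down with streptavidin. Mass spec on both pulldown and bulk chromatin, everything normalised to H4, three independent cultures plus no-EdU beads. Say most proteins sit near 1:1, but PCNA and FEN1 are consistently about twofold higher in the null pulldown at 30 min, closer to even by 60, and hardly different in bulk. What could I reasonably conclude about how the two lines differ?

The H4 normalisation is what I'd look at first, because losing ligase I could delay nucleosome assembly behind the fork. If the null had half as much H4 on its labelled DNA, PCNA and FEN1 would look doubled without having changed. But that would inflate the other non-histone proteins too, and most of yours sit near 1:1, so the denominator isn't creating this result. The same pattern argues against a simple difference in EdU uptake or recovery, while the flat bulk ratios argue against the null just having more of these proteins on chromatin overall.

Provided both are well above the no-EdU beads, you could reasonably conclude that PCNA and FEN1 stay associated with newly replicated DNA for longer in the null, with the difference largely resolving by an hour. After a 30 min chase, forks should have moved roughly tens of kilobases beyond the label, so this points to retention behind them. Your 0 min sample will show whether there is also an excess from the outset.

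That fits slower Okazaki fragment maturation. PCNA unloading normally follows ligation, so persistent nicks would hold PCNA and its partner FEN1 until a backup, most likely ligase III, seals them. The nicks and the backup enzyme are inferences, since you're measuring protein association, but delayed, largely transient retention of lagging-strand processing factors is a fair description of how the lines differ.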